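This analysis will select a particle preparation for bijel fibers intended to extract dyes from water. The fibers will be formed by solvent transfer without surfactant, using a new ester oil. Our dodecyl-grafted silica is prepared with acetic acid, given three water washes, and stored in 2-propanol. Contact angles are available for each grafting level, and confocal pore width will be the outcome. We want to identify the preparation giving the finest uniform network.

Ranking batches by contact angle is standard, but it misses charge differences that can shift pore width about tenfold. Because washing leaves the silica around pH 3, we will set fresh aqueous portions to pH 7 and 8 with 0.1 M NaOH before alcohol exchange. We expect greater ionization to refine the pores, despite the higher adsorption barrier it implies. That trend is untested in our oil, so we will retain unadjusted controls and analyze center-to-edge pore widths by aqueous pH, grafting level and their interaction.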